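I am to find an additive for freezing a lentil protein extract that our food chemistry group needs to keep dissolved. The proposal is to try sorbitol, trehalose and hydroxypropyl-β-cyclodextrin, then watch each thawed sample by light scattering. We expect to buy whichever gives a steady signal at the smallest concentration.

A steady signal could just mean that the clumps have finished growing. That can conceal almost complete loss of glutamate dehydrogenase in phosphate, which gives me reason to check the lentil protein. Small doses do help some proteins, so I will span zero, submillimolar levels and up to hundreds of millimolar, including each signal-steadying dose.

After thawing and centrifuging, I will calculate loss as 1 − A/A₀, using supernatant absorbances at 280 nm for frozen (A) and matched unfrozen (A₀) portions. I will recommend the lowest dose that prevents precipitation.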